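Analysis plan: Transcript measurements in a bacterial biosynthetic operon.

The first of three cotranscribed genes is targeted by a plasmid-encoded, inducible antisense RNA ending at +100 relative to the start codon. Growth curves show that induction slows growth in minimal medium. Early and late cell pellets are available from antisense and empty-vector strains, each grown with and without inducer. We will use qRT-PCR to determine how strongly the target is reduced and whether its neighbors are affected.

**Primary endpoint.** Knockdown will be judged from an amplicon crossing the edge of the targeted region. Its forward primer will bind around +10 to +30, and its reverse primer around +160 to +200. Amplification therefore requires RNA unbroken over most of the paired site, and the antisense lacks the reverse primer's site. A fully internal amplicon would detect antisense and plasmid. Downstream amplicons alone could falsely indicate failure, even in agreement with one another, because RNA beyond a cleavage site may persist.

**Secondary endpoints.** An amplicon at about +250 to +370 and one in each later gene will map the extent of loss. Antisense will be measured with one primer in transcribed vector sequence and one in the insert.

**Preparation.** Each RNA sample will be treated with DNase and reverse-transcribed with random primers, giving one cDNA for all assays. Both harvests will be analyzed because antisense levels and knockdown can wane.

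**Calculation.** We will report every amplicon and time separately, using these formulas:

ΔCt = Ct(target) − Ct(reference)

ΔΔCt = ΔCt(induced) − ΔCt(uninduced)

Fraction remaining = 2^(−ΔΔCt)

**Acceptance checks.** The primary pair must yield no meaningful product from plasmid free of chromosomal DNA, and inducer must not shift its signal in empty-vector cells. Equal amounts of induced and uninduced RNA, combined before reverse transcription, must give their average signal on a linear scale. A shortfall would suggest that abundant antisense interferes with the assay and exaggerates knockdown.

**Interpretation.** A decrease confined to the primary amplicon will be classed as local. Decreases in later genes will be treated as possible contributors to slow growth. If nothing decreases despite antisense induction, we will measure protein or activity to look for blocked translation.

**Limitations.** The positional evidence is narrow, and findings vary among laboratories. Some organisms may degrade the entire message, which we will check by comparing positions. These assays do not directly demonstrate cleavage or protein loss.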